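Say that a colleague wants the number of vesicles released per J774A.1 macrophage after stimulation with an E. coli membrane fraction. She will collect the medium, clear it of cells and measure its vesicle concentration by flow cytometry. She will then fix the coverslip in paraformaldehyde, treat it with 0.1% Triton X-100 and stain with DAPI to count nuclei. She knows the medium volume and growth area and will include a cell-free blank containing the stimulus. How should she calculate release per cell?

Start from where each number arises. Let C be the vesicle concentration in the collected medium, corrected for dilution, and B the corresponding reading for the blank. A medium volume V then contains (C − B) × V vesicles attributable to the cells.

If representative fields of area a contain an average of n nuclei, an evenly covered growth area A holds about n × A / a cells. Dividing gives:

Vesicles released per cell = (C − B) × V × a / (n × A).

Now consider whether staining alters any term. Large vesicles on stimulated J774A.1 cells can be stripped off by dilute SDS and Triton even after fixation, which causes undercounting when vesicles are scored on the stained cells. In her design, the medium is already in a tube before fixative or detergent touches the coverslip. The coverslip supplies only n, and a cell contributes its nucleus whether or not it keeps its surface vesicles.

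She should stain as planned, count the nuclei and use the formula to report net release per cell over the collection period.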